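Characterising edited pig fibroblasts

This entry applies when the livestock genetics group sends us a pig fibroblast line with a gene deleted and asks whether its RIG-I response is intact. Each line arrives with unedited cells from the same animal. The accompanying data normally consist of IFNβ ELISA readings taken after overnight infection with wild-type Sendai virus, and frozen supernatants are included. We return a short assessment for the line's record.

Normal interferon after wild-type Sendai can conceal a partial RIG-I defect. The evidence comes from one mouse adaptor, so check directly in pig cells.

1. Compare wild type with an established C- or V-deficient strain and transfected in vitro-transcribed double-stranded RNA, because changing the stimulus can expose the loss.
2. Assay IL-6, starting with the frozen supernatants, because NF-κB can fail independently.
3. Measure IRF7 activation and early IFNα alongside IRF3, which can look normal despite a defect.
4. Record "intact" only if all responses match, and confirm defects by rescue to exclude clonal artefacts.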